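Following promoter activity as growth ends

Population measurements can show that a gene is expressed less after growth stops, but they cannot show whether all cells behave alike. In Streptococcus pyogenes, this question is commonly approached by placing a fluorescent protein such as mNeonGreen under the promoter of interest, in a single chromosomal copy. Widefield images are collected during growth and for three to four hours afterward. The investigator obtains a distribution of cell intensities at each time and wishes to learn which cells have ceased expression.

Fluorescence can reveal shutdown only if the reporter is visible beforehand and fades appreciably afterward. In S. pyogenes, the conventional ssrA tag ending in ASV fails the first requirement, leaving single-copy mNeonGreen almost invisible. Untagged protein fails the second. The LDD variant, often regarded as non-degradable, meets both, since it dims cells only slightly and loses about half its signal within three hours of a translation block.

Fuse codon-optimized mNeonGreen to the species' full ssrA tag, with the last three residues changed to LDD. Integrate untagged and promoterless controls at the same locus, and verify visibility in RPMI-based defined medium. For a susceptible strain, calibrate with 100 µg/mL spectinomycin in exponential phase, alongside a water control. Background-subtracted readings give k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k.

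Image hourly, expecting silent cells to fade only partway. Before interpreting bright cells as active, repeat the block at arrest and compare treated and untreated distributions. These checks are necessary because the guidance derives from one strain and promoter, and decay during natural arrest may differ.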